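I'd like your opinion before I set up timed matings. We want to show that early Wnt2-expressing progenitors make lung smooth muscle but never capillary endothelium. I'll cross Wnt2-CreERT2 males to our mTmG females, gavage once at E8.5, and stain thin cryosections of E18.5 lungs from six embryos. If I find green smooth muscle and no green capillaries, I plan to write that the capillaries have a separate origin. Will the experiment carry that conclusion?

Most people would start by adding embryos until the zero looked convincing. That falls short, because every extra embryo carries the same reporter. With your driver and pulse, R26R-EYFP typically labels over ten times more lung cells than mTmG, probably because mTmG recombines less readily. EYFP also reveals capillary endothelium in this lineage. The mTmG allele marks distal endothelium sparsely enough that you can miss it, so your plan could exclude a real fate. Green smooth muscle would only show that induction worked in some cells.

Here is what I would do.

1. Search the mTmG lungs more thoroughly before breeding anything new. Cut 150 μm slices, stain for endomucin, and examine the distal vessels by confocal microscopy. This preparation reveals labeled endothelium with either reporter, and finding it would answer your question.
2. If you still want to exclude the fate, cross the driver to EYFP/mTmG mice, so that each embryo inherits one reporter or the other.
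3. Pulse two or three litters, and keep another uninduced to test for leak.
4. Count total labeled lung cells by flow cytometry, using separate GFP and YFP filters.
5. Count labeled capillary cells in both genotypes with matched imaging.

Similar counts would mean that the choice between these reporters matters little. The same fates with fewer cells would mean that the weaker reporter underlabels. Capillary label with EYFP alone would mean that mTmG misses the fate, provided the uninduced embryos are blank. Even absence with both would only strengthen an exclusion, without proving it.

Expect to find labeled capillaries. In the meantime, describe any empty sections as "capillary contribution not detected," drop the claim of a separate origin, and use EYFP for further mapping of this lineage.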